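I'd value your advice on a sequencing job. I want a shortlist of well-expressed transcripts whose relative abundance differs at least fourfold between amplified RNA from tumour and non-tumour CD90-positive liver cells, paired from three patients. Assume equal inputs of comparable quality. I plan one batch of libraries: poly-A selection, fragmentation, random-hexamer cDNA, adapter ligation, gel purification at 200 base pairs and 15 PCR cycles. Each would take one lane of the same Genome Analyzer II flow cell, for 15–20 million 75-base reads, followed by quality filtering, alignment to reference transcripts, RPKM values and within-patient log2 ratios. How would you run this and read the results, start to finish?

The first thing I'd check is the orientation of your amplified RNA. Standard T7 amplification gives antisense RNA, carrying poly-U instead of a poly-A tail, so oligo-dT would capture little of it. If that is what you have, skip the selection and go straight to fragmentation, since oligo-dT priming has already enriched for messages. Sense RNA with tails can go through as written.

You might also wonder whether library preparation distorts the ratios. Hexamer priming, gel selection and 15 PCR cycles do favour some sequences, but they act on the same transcript similarly in both samples and largely cancel. With matched inputs, one batch and one flow cell, I'd expect residual errors of roughly tens of percent for abundant transcripts. That could move a borderline candidate across your cutoff, but would hardly create a fourfold difference in three patients.

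Depth is also sufficient. With 10 million mapped reads, a 2 kb transcript at 10 RPKM gives about 200 reads, against 50 if it is fourfold lower. The counting error on that ratio is roughly 16%.

I'd prepare all six libraries together, cut matching gel slices, trim adapters and poor bases, and align allowing both strands. Check that mapping rates, duplication and 3′ bias are similar within pairs, and combine isoforms that the reads cannot distinguish. Calculate RPKM and each patient's log2 tumour/non-tumour ratio with a small pseudocount, confirming that the bulk of expressed transcripts centres near zero and rescaling if a few dominant ones have shifted it.

Then shortlist transcripts with roughly 200 or more reads on the higher side and log2 ratios of at least 2, or at most −2, in all three pairs. Rank them by their smallest change and keep near misses separately. You can read these as real differences in relative abundance between the amplified RNA samples.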